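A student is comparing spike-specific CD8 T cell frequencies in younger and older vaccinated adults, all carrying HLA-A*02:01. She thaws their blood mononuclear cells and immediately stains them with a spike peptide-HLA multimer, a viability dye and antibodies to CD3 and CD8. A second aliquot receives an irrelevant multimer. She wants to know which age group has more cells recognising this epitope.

**1. When do bystanders inflate counts of specific T cells?**

During peptide stimulation lasting around 24 hours, IFN-γ from true responders prompts MAIT, γδ and NK cells to make IFN-γ too. Those lineages then need excluding, since solvent subtraction and CD69 gating both fail.

**2. Could that happen here?**

No. Her cells are stained straight after thawing and identified by receptor binding, with no stimulation culture.

**3. How should she proceed?**

She should gate live, single CD3+CD8+ cells as usual, check background with the irrelevant multimer, and compare multimer-positive percentages between groups.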